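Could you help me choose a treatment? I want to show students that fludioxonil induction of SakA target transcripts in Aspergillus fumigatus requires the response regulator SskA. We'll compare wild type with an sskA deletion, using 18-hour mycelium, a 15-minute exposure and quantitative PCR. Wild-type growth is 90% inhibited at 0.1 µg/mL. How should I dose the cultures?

A knockout judged by a downstream signal always makes me ask whether something could stand in for it. Lamin proteins that assemble badly can still line the nucleus, for example, because a lipid anchor keeps them there.

Such masking needs a route around the missing component. Mutants lacking the sensor NikA have one: although resistant, they partly respond at a hundred times the growth-inhibiting dose, obscuring the sensor's role.

You are deleting SskA, however, and that extra input needs SskA too. Use the customary single dose of 10 µg/mL, with a vehicle control for each strain. Expect clear induction in wild type and virtually none in the deletion.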